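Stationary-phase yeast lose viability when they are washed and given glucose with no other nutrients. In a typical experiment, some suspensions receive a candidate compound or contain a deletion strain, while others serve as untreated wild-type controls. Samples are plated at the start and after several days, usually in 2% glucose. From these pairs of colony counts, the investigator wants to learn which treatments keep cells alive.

The notable detail is that 2% glucose, or 110 mM, is about ten times the concentration needed for maximal killing.

Each pair of counts gives a survival fraction, S = final CFU / initial CFU. At glucose dose d, protection is

P(d) = log10 S_test(d) − log10 S_control(d).

Control survival falls with dose and then flattens. For two doses on that plateau, the control terms are about equal and cancel, leaving

P(low) − P(high) ≈ log10[S_test(low) / S_test(high)].

Nothing about the control curve forces this difference to be zero, because treated cells may withstand one dose and succumb to the other. It can reach about three logs. Excess glucose may bypass individual death pathways, although that explanation is unproven. Replication merely sharpens the estimate of P(high), and a strong positive control shows only that some rescue is possible.

Below the plateau there is less death to prevent, while far along it rescue can vanish. The best screening dose is therefore at its beginning, and the procedure follows.

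1. Hold culture age, density, temperature and time constant, and measure wild-type survival at 0, 2, 4, 6, 8, 10, 20 and 110 mM.
2. Find where the curve first flattens, making sure that the floor is not the plating limit.
3. Test every candidate there and at 110 mM. Supply compounds at about 1, 10 and 110 mM (arginine at 1–10 mM), with glucose-free controls.
4. Estimate both P values and their difference, with confidence intervals.
5. Measure leftover glucose at the low dose, since exhaustion could mimic rescue.
6. Check hits by reactive oxygen and propidium iodide staining at one hour.

Protection confined to the low dose is reported as dose-dependent. The magnitudes above rest on one auxotrophic background, so repeat the titration when strain or density changes, and do not assume that they apply to growing cells.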